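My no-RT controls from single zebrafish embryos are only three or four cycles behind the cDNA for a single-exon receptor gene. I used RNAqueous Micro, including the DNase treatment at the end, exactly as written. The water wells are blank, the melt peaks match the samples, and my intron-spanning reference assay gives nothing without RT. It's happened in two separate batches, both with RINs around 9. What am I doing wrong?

Probably nothing. This looks like residual genomic DNA, since the RNAqueous Micro DNase step can leave some behind even when done as written. Your intron-spanning reference can't detect it, and RIN doesn't measure it. A gap of three or four cycles means DNA contributes roughly 6 to 12% of your signal.

These are the causes I'd consider, likeliest first:

1. The digestion is incomplete. For new embryos, try RNeasy Plus Micro, whose gDNA Eliminator column alone usually leaves only traces at this input. Treat existing RNA with Heat&Run, which needs no cleanup, or TURBO DNA-free, using 1 µL of enzyme for 30 minutes at 37 °C, then another 1 µL for 30 minutes. Keep TURBO's inactivation reagent suspended during its incubation and leave the pellet behind, because it inhibits downstream reactions. Avoid improvised heat inactivation with magnesium present, which fragments RNA. Some DNA can survive a second digest, so retest.

2. The transcript is so scarce that even a few DNA copies matter. Suspect this if your cDNA Cq is around 30 or later. More input alone won't widen the gap, so combine better DNA removal with a stage or dissected tissue where expression is higher.

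3. The RNA has picked up a receptor plasmid or probe template. This is only worth pursuing if your lab handles one, and it calls for fresh extraction reagents and a clean bench.

To tell them apart, split one RNA sample, redigest half, and run both halves with and without RT. Include primers for an unrelated intergenic region and a multicopy repeat, with genomic DNA as a positive control. Intergenic signal in the original no-RT at a similar Cq to the receptor confirms genomic DNA, while receptor signal alone points to plasmid or amplicon. The repeat catches residue that single-copy assays miss, and a weak repeat signal alone is acceptable. After redigestion, you want a receptor gap of at least five cycles, ideally seven or more, with the reference Cq barely changed after allowing for dilution. The column's advantage may vary with input and stage, so check a few preps the same way before switching.

If those fail, extract with TRIzol and glycogen before the DNase step. Also check the annotation for a UTR intron, since many single-exon receptors have one you could span. Your existing data can support large differences, provided each sample has its own no-RT control.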